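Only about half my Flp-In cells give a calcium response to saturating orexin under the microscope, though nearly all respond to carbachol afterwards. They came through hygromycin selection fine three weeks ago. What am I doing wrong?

Probably nothing. The carbachol response shows that loading and calcium stores are fine, so my best bet is uneven receptor expression, perhaps from promoter silencing or nonexpressing survivors. With some receptors, Flp-In pools range from undetectable to high expression despite the shared integration site. Hygromycin resistance doesn't guarantee expression, because the receptor has its own promoter.

If these are T-REx cells, check induction first, using 1 µg/mL tetracycline for 24 hours. Then stain for the receptor or its tag after imaging, using parental cells to set the background. If nonresponders are negative, thaw an early vial under selection, sort the brightest tenth or screen a dozen clones, then restain to check uniformity. Rescue by overnight sodium butyrate at 2 mM would suggest silencing.

If surface staining is uniform, try fresh orexin A at 100 nM to 1 µM with 0.1% BSA. It sticks to plastic and tubing, so your dose may not be saturating.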